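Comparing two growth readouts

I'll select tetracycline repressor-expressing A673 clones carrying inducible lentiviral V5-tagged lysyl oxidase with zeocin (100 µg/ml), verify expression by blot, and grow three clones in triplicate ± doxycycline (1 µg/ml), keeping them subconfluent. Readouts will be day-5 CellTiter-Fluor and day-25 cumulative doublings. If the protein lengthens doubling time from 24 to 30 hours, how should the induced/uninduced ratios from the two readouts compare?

Let's start with what each readout measures. CellTiter-Fluor reports live-cell protease activity, roughly proportional to cell number, whereas cumulative doublings are the logarithm of expansion. By day 5 we have 120 hours, giving five doublings uninduced and four induced, so we compare 16-fold with 32-fold growth. By day 25 we have 600 hours, giving 25 and 20 doublings.

Could doxycycline itself produce that slowing? It can inhibit mitochondrial translation, but we would need a 20% fall in growth rate, and at 1 µg/ml any effect in a tumour line in ordinary glucose-rich medium is likely to be much smaller. Repressor-only cells with and without doxycycline would confirm the attribution. A steady drug effect would also enter both readouts, leaving their mathematical relationship intact.

We should also allow for induction taking time. If the slowing began a day late, we would have 4.2 doublings at day 5, moving that ratio to about 0.57 while barely touching the day-25 value. That is a modest shift.

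So we expect an induced/uninduced ratio of about 0.5 for day-5 fluorescence, within the assay's linear range, and about 0.8 for day-25 cumulative doublings. The second looks milder only because it is on a log scale, and its five-doubling deficit corresponds to a cell-number ratio of 1/32, or about 0.03. To compare them directly, we convert both to doublings lost per day, and each should give about 0.2.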